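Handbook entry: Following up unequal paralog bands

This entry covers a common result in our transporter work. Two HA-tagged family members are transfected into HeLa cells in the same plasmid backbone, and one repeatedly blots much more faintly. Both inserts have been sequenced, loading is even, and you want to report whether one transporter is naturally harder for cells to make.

1. Withhold that conclusion, because one backbone can limit two inserts very unequally. Repeating the transfection repeats this effect.
2. Reclone both inserts into a backbone with a different 5′ untranslated region, since this region may interact with the coding sequence. Preserve tags and Kozak sequences so that they cannot explain any change.
3. Blot the four constructs together and compare the loading-corrected paralog ratio between backbones, because both bands may strengthen.
4. Pursue a mechanism only if the gap survives. If it closes, neither transporter is inherently poorly expressed.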